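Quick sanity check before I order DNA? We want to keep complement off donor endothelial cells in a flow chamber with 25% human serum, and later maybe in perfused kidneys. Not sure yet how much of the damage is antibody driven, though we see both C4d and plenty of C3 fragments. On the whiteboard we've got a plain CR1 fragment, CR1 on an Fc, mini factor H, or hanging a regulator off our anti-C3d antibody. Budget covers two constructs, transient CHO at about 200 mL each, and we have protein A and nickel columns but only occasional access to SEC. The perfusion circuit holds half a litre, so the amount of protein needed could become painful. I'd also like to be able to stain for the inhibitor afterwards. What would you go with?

I'd order CR1(1-10) on an Fc and the same fragment on your anti-C3d, both at the heavy chain C-terminus, which tends to be the more potent position. C4d points to classical or lectin activation, which CR1 covers along with the alternative pathway, whereas mini factor H would leave it largely untouched. Both purify on protein A, and comparing them tells you whether targeting helps. Plain CR1 is the fallback if the fusions aggregate.

Use an effector-silent Fc, such as LALA-PG, so the inhibitor doesn't recruit C1q itself. Add a FLAG or similar tag for staining, because serum IgG will confound anti-human Fc and podocytes have their own CR1.

Supply is the catch. At 100 nM, half a litre takes roughly 10 mg of the Fc fusion or 15 mg of the antibody fusion, potentially a whole prep or more. Targeting could lower that dose, but it needs some C3d deposited first. Pairing two CR1 arms can also make each several times more potent against the alternative pathway, probably by gripping neighbouring C3b, but don't count on that saving if the damage is antibody driven. Titrate both from about 1 to 300 nM in the chamber, include a washout to test retention, and scale up only the winner. Neutralize protein A eluates promptly and spend your SEC slot checking for aggregates.

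Read out C5b-9 and cell damage, since the targeted construct may mask C3d staining. Comparing C1q-depleted serum with and without added C1q will show how much is classical pathway driven.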